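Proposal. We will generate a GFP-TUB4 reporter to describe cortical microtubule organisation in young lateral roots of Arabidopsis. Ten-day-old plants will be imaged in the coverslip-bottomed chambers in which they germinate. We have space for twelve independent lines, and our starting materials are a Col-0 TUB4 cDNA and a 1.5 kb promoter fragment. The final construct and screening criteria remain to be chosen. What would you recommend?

Review. Mounting damage, the usual anxiety with delicate laterals, should not arise because the plants stay in their chambers.

The open issue is whether these particular cells will build a tagged subunit into their filaments. A native promoter cannot ensure that, because a fusion that assembles in one part of an organism may remain soluble in another.

Your starting materials would yield wild-type GFP-TUB4, which labels shoot microtubules but is cytosolic in roots. All twelve lines could therefore look excellent in their leaves, while suggesting, falsely, that young laterals have no organised arrays.

I recommend substituting alanine for tubulin's Thr166 before fusing GFP to its N-terminus. Your promoter fragment is sufficient. This design labels root microtubules strongly, with no reported growth defects. Loss of phosphorylation probably explains the improvement, but other phosphosite changes won't serve, and T166D behaves like wild type.

Devote ten places to T166A lines and two to wild-type fusions for comparison. Screen in the lateral roots themselves, accepting T166A lines that show distinct filaments over a low background and whose roots grow like those of untransformed plants.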